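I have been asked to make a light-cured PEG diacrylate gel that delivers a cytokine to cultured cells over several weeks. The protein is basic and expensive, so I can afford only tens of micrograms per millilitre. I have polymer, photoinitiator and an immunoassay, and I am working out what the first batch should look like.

The order of operations matters most. If I cure with the cytokine present, radicals may leave only a percent or two detectable in the medium, and a concentrated stand-in would give me no warning. I will polymerise blank gels containing 5% anionic sulfopropyl acrylate to slow release, wash them for five days, sterilise and rinse. Loading comes last, for a day at 37 °C in five gel volumes at about 2 µg/mL. Support for this is limited to IL-4 in vitro, so I must check my own protein's release and activity at its real dose.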